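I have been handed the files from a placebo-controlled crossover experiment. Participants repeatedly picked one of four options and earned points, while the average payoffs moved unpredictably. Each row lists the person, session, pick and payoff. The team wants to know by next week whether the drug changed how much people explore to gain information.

These picks arise from a mixture of chasing points, refreshing stale knowledge and simply doing what one has lately been doing. The last two pull in opposite directions on the same options. If I control only for the preceding pick, older repetition will drag my exploration estimate down, and a drug that eases repetition could cover up its own reduction of exploration.

So I need a decaying history for every option, reset to zero per session: H ← H + α(c − H), where c is 1 if picked and 0 otherwise. I will feed β(μ + φU + ρH) into a softmax, taking μ from a Kalman filter. For U, I will count distinct alternatives tried since the option's last use, since that can do as well as Kalman uncertainty or better.

Would a drug shift on ρ cover repetition? It would miss a change in memory length, so logit α gets a hierarchical shift too, as do β and my target, φ.

I shouldn't presume a hidden effect, as the evidence for that is exploratory. I will cross-validate both repetition terms with both bonuses, then simulate changes in only ρ or α and see whether φ wrongly follows.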